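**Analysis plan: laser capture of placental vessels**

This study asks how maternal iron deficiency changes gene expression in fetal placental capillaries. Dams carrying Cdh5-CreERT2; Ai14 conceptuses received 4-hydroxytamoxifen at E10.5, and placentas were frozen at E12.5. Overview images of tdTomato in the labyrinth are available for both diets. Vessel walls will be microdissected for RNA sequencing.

We will select capture regions by CD34 staining, because selecting red walls would also collect trophoblast surrounding maternal blood. This pulse labels sinusoidal giant cells and MCT1-positive syncytiotrophoblast I, alongside fetal endothelium and roughly 70% of hematopoietic progenitors, while sparing MCT4-positive syncytiotrophoblast II.

Since supporting evidence is sparse, we will verify the pattern in each diet by confocal imaging of tdTomato, MCT1, and MCT4 on adjacent sections. Checking only MCT4 would miss the labeled trophoblast. Red structures on the maternal side of the MCT4 band will be excluded.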